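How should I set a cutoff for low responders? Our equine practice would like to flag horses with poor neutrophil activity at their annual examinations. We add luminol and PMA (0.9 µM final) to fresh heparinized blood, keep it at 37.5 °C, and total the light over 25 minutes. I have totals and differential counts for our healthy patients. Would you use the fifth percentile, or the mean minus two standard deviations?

Hold off on either cutoff until you have longer recordings. At that concentration and temperature, expect horse blood to keep brightening until about 50–60 minutes. Your window would cover the 10–15 minute peak described in badgers or pigs, but it closes about halfway to the equine one. Any threshold based on it could flag a horse whose response is strong but slow.

Plot a few existing runs. If the highest values sit at the end, you missed the peak and need new blood.

Start those samples within half an hour of collection, include a tube with buffer instead of PMA, and measure at five-minute intervals for at least 90 minutes. Go longer unless you see a clear decline, because information on timing in healthy horses is sparse.

Next, divide each reading by the same sample's neutrophil count and calculate the area over one common window. Check for an age trend before taking percentiles, as older horses may emit more per cell. Even then, a low value only marks a horse as unusual. Its clinical meaning still needs validation.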